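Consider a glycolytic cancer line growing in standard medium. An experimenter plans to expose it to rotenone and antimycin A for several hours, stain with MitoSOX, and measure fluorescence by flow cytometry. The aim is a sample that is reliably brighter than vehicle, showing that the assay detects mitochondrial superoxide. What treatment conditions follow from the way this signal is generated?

A quick attempt in growth medium could wrongly suggest that the assay is broken. Fluorescence reflects superoxide that reaches the dye before being cleared. Glucose supplies ATP and NADPH, probably sustaining cellular defenses even under heavy inhibition. Withdrawal alone leaves the respiratory chain unblocked. A large rise may therefore require both.

Rinse the cells and give 0.5 µM rotenone plus antimycin A (100 µM, or less if effective) in glucose-free medium for 4–6 hours. Because laboratories report mixed outcomes, compare live-cell medians for drugs and vehicle, with and without glucose.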